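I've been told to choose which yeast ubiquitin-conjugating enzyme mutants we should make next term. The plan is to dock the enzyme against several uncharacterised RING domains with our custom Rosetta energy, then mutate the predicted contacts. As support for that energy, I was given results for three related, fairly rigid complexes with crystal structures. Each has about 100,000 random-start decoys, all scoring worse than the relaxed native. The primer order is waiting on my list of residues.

My residue list depends on the energy preferring real interfaces, and these controls haven't established that. Each native was given its funnel, while short random searches could have missed deeper false ones. If the energy likes such sites, we could spend a term mutating the wrong surface. More refinement of the existing decoys wouldn't warn us.

So the three controls come first. For each, I'll run four independent low-resolution replica-exchange simulations of five million steps, with three temperatures spanning bound to unbound and about 25% swap acceptance. After removing the hottest level and interchain scores above +10, I'll refine every saved pose. I'll compare interface energy against interface RMSD with 1,000 matching native refinements.

I need to see repeated unbinding and rebinding, the same regions across runs, and the native clearly lowest. A clearly deeper rival means I shouldn't pick mutants by this energy alone, and poor convergence means more sampling. If the controls pass, I'll dock the unknown pairs and order primers, still treating the predicted contacts as hypotheses.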